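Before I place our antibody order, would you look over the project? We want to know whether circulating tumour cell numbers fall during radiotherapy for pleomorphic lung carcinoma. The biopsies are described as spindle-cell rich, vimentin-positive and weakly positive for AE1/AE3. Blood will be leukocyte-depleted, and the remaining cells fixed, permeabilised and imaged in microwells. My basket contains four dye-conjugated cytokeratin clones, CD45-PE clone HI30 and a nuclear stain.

The weak AE1/AE3 staining in those biopsies suggests that your target cells have little cytokeratin to bind. Four conjugates may cover the isoforms yet leave all but a tenth of the cells too faint to count. Order unlabelled mouse IgG1 clones and, after washing them off, detect with Alexa Fluor 488 anti-IgG1, which multiplies the dye at each site. Swap HI30 for IgG2a 5B1, since the secondary would otherwise label residual leukocytes too. Experience here is mainly with cultured cells, so verify recovery using a similarly faint line, and expect some losses.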